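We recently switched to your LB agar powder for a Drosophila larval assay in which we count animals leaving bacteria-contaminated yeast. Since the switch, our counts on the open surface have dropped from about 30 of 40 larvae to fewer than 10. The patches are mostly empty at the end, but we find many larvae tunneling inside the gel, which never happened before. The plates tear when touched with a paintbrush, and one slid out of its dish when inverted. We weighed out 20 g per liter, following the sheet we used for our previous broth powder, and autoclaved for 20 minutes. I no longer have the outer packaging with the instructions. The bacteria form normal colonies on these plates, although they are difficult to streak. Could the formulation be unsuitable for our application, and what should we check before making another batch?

The formulation should be fine, but 20 g per liter is too little. LB agar generally needs 35 to 40 g per liter because the powder includes the agar. Your plates contain roughly 0.8% agar instead of 1.5%, which explains the tearing and tunneling.

Check the exact amount on the bottle, or look up its product number on our website. Autoclave as before, swirl well before pouring, and let the surfaces dry. Test a small batch first, which should withstand a paintbrush and stay put when inverted. If larvae still burrow, add 5 to 10 g of plain agar per liter, and avoid nicking the surface, since they enter through cracks.

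Repeat the affected assays, because surface counts missed the buried larvae and the soft gel may have changed their behavior.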